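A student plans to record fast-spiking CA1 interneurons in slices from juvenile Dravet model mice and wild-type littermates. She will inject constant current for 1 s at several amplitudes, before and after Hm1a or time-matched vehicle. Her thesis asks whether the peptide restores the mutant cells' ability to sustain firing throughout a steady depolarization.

**When can step counts mislead about Hm1a?** They mislead when unchanged rates are taken to mean no response, since juvenile CA1 cells can still have lower thresholds and spike more often to synaptic input.

**Does that undermine her design?** It does not. Sustained firing is her question, and long steps measure it directly, however the cells respond to shocks.

**How should she proceed?** She should keep the steps, count spikes at matched currents, and check that firing lasts. She should report restoration if mutant firing approaches wild-type levels with Hm1a but not vehicle.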